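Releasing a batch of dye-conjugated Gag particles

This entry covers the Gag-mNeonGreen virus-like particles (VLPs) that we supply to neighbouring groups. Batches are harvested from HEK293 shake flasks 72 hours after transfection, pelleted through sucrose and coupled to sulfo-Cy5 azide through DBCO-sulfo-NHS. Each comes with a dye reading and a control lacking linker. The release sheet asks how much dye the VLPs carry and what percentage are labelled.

Extracellular vesicles (EVs) from the same flask can take almost all the label, so never copy the batch average onto the sheet.

1. Track particles by Gag fluorescence and scattering. Calculate f = 1 − VLPs/total, because the pellet contains both populations.
2. Determine mean dyes per particle, M, subtracting the control to exclude uncoupled dye.
3. Label 72-hour mock-transfection EVs identically, at the batch's EV concentration, to obtain their load, E. Avoid untransfected plateau cultures, whose EVs can label more strongly.
4. Compare E with M/f. This is the key check, because agreement means EVs alone can explain the signal. Record (M − fE)/(1 − f) as dyes per VLP, with propagated errors.
5. Image both channels, since mock EVs may differ from co-produced ones. Pair peaks within 200 nm and record double positives over all Gag positives.
6. Compare the dye-only share with f, since a match indirectly suggests that nearly all EVs reacted. Compare brightness too, remembering that confocal imaging can miss tens of dyes.
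7. If both tests point to EVs, do not release the batch as labelled VLPs.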